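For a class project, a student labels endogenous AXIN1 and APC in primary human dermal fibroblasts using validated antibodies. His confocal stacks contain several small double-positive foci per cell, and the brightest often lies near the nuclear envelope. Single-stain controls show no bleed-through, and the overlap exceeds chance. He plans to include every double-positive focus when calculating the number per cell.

**1. When would such a count mislead?**

In HEK293-derived cells, adenoviral E1B-55k can cluster endogenous AXIN1, APC, DVL2 and tankyrase into a large perinuclear aggregate. Labs report this unevenly, so users of those cells should check by co-staining and knockdown.

**2. Does that concern apply here?**

It does not. Primary fibroblasts lack E1B-55k, and nearness to the nucleus does not make a focus artificial.

**3. How should he proceed?**

He should count all double-positive foci as planned, using consistent 3D thresholds, and report them as candidate complexes, noting that smaller ones may go unresolved.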